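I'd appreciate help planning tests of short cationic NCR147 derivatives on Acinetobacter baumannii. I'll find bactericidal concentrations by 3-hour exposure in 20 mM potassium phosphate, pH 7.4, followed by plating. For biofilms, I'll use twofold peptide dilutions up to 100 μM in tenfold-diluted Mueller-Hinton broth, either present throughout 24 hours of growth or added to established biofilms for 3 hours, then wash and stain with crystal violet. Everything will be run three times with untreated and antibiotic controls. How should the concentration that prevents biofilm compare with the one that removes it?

Let's imagine we get a misleading answer despite good controls, and work backwards from the stain. Crystal violet binds dead cells and matrix as well as living cells. A peptide could kill an established biofilm while leaving it attached, and we would wrongly call it inactive. That is quite plausible within three hours, and the antibiotic control wouldn't reveal it. The stain still measures removal, but we need viable counts from dispersed biofilms to claim killing.

Going back further, prevention could simply reflect killing of the inoculum. That is likely near bactericidal concentrations, so we should read growth before washing. Our phosphate-buffer value is only a guide because broth can weaken cationic peptides, although tenfold dilution limits this. Neither issue should reverse the comparison.

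In prevention, the peptide meets a small, exposed population from the start. In removal, it has just three hours against far more cells and a matrix that can bind it.

We should therefore expect prevention at a lower concentration than removal, probably by several twofold steps. Removal may be only partial at the highest dose, in which case we report it as greater than 100 μM, without concluding that the remaining cells are alive.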